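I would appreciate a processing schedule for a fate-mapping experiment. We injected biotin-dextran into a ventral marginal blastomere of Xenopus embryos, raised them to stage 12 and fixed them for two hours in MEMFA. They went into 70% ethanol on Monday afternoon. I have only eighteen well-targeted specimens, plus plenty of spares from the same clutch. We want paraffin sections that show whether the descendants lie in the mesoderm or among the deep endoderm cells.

Reserve a whole night, 12–16 hours, for clearing in pure xylene. This is the step you would be likeliest to cut short, because histology training warns that long exposure leaves specimens brittle. For yolk-laden gastrulae, practical experience favours the long bath over the tempting 30 minutes. One unproven explanation is that alcohol lingers in yolk and blocks the entry of wax.

Take some spares through first. Late on Tuesday, once they have had 24 hours in 70% ethanol, give them an hour in absolute ethanol and another in absolute isopropanol. Put them into room-temperature xylene at 7 pm. At 9 am on Wednesday, transfer them to paraffin at 65°C for one hour, then embed and take 8–10 μm sections.

Inspect the deep endoderm and the blastocoel roof, because the benefit is a single laboratory's unquantified observation. A soft or missing core should make you question dehydration, clearing or infiltration before you reduce the xylene time. When the spares cut cleanly, repeat with your eighteen. Their biotin-dextran will still be detectable by streptavidin staining.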